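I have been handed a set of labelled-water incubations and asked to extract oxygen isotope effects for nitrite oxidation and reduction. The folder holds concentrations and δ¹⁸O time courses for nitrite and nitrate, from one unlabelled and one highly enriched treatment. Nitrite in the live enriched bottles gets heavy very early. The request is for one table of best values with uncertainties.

My instinct is to fit everything at once, but that early rise suggests fast exchange with water. If I describe the exchange slightly wrongly, the enriched bottles will magnify my mistake, and shared isotope effects will soak it up. Small residuals won't reassure me.

So I need a separate answer from each bottle. I'll model exchange as k(δwater + εeq − δnitrite), keeping εeq at its abiotic value and fitting a biological addition to the measured abiotic k. I'll leave the effects' signs free and check that posteriors move from their priors.

Then I'll see whether anything tracks water δ¹⁸O, which no true isotope effect should. That includes the nitrate combination ⅔εoxidation + ⅓εwater, however narrow its interval.

Two waters make a weak test. I'll request triplicates at four graded enrichments, with each biomass batch spanning them all.

If the estimates stay level, I can pool. If they slide, I'll scan common fixed k values and list leftover drift as model uncertainty. My table would then lead with near-natural values, without calling them unbiased, and show the whole range.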